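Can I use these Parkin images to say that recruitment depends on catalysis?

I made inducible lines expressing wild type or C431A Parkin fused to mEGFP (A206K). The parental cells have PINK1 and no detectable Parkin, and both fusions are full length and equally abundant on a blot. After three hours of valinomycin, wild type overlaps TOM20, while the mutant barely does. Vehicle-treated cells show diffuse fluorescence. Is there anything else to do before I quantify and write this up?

The standard reading treats the gap between wild type and C431A as the contribution of catalysis, and its weakness is that some tags close that gap. Dimeric GST or oligomeric Ash can gather inactive Parkin on the little phospho-ubiquitin already present, making ligase activity seem unnecessary.

That requires a tag that binds to itself. Yours is mEGFP, whose A206K substitution suppresses even the weak dimerization of ordinary GFP. The standard reading holds, and you have no need to reclone.

Set one criterion for overlap with TOM20 and apply it with the sample names hidden. Score over 100 cells per condition in each of three independent experiments, including vehicle. Report the percentage showing translocation for each experiment, and compare the two lines.

If the difference holds, write that efficient recruitment at three hours requires Parkin's catalytic activity in these cells. This fits the usual feedback, in which Parkin deposits ubiquitin and PINK1 phosphorylates it to attract more Parkin. Describe the mutant as poorly recruited, since a small bound pool could be hidden by cytosolic fluorescence.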